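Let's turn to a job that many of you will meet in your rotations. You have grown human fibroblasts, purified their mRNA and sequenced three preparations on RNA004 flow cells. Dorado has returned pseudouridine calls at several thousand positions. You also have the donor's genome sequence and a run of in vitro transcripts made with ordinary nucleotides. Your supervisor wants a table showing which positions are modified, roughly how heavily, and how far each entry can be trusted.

On RNA004, a real pseudouridine is usually basecalled as plain U. Older RNA002 papers relied on its being misread as C, so you may want that error as confirmation. But a fully modified site can now show just a few percent mismatch, and your filter would throw it away. Give low mismatch no penalty. Don't add the Cs to your modified count either, because variants and misplaced reads produce them too.

Here is what you do. First, remove the donor's variants and require 20 valid reads, by which I mean reads that match the reference and are classified as modified or canonical.

Second, take the reference 9-mer centred on each site, because the pore model spans nine bases.

Third, find how often that 9-mer is falsely called in your unmodified transcripts, using the same model and thresholds. Without that control, everything is provisional.

Fourth, and this matters most, divide modified reads by valid reads and subtract that rate. Keep whatever reaches 20%, and rank by it.

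Fifth, label a site uncertain if coverage is thin, the sequence has low complexity, or another putative modification lies within five bases. High mismatch with little Dorado signal calls for separate testing.

Sixth, award high confidence only with independent evidence, such as chemical mapping in fibroblasts. Your three preparations can all repeat one error. Equally, a chemical map that lacks your site doesn't disprove it.

Now check your cutoffs. Use the control rate to get the binomial probability of passing by chance, and multiply by the positions screened. Remember that this ignores systematic errors.

Labs have had mixed results, and the supporting evidence covers few contexts and says little about partial occupancy. So test your important sites with matched modified and unmodified oligonucleotides. Recalibrate whenever the model changes, and never use this recipe on RNA002 runs.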